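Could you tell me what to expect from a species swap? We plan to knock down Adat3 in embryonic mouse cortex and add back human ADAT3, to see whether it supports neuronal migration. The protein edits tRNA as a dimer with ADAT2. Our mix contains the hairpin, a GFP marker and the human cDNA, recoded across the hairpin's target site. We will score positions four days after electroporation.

The hairpin shouldn't silence your human construct, since you have recoded its target site. I am more concerned that you are supplying one half of a two-part enzyme. A subunit that relies on a partner can clump or sit idle when made in excess, and the cell may have few spare partners to offer.

Here the human protein must depend on the neurons' own ADAT2. Even mouse ADAT3 fails to restore migration that way, probably because too little gets paired. So expect poor rescue, which you could mistake for a species difference or an off-target hairpin.

Co-express ADAT2, although you never knocked it down. First establish rescue with resistant mouse ADAT3 plus ADAT2, starting near 0.75 µg/µl of ADAT3 plasmid and titrating. Include each subunit alone, empty vector and a non-targeting control. Then substitute human ADAT3 at a comparable protein level, keeping ADAT2 in the mix.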